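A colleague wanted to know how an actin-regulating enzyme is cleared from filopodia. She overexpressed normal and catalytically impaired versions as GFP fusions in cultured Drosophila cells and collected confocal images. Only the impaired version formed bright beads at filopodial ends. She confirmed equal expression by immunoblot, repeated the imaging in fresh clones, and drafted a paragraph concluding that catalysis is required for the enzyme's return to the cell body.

Rebuild both versions with an unrelated monomeric tag, such as mCherry, and see whether the beads remain. Keep the promoter, linker and fusion position the same so that only the tag changes.

This matters most because a tag and a mutation can together produce a pattern that neither produces alone. Many GFPs bind themselves weakly, and the end of a filopodium is a tiny space in which an overproduced protein might become concentrated enough to stick. The normal enzyme may never build up that far, so its clean appearance does not clear GFP. Her immunoblot averages over whole cells, and her fresh clones carry the same fusion.

She should complete the comparison as follows.

1. Look up whether her GFP is a monomeric variant.
2. Choose clones of all four constructs with similar expression, and establish that the normal enzyme still functions with its new tag.
3. Trace intensity along filopodia from base to tip, then use mean intensities to compute (tip − background)/(shaft − background). Ratios around one indicate no enrichment. For each tag, judge the gap between impaired and normal enzyme against the spread among clones.
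4. Label the relevant transport machinery in another color. Look for a pileup of the marker itself, and use kymographs to see whether the enzyme travels with it.
5. Rewrite the paragraph around what both tags show. If beads persist, delivery, retention and retrieval all need testing. If they disappear, describe them as a likely tag artifact and drop the mechanism.

Conflicting results would not prove mCherry right. Staining the untagged mutant with an antibody, ideally at native abundance, would help decide. Support for this kind of artifact is narrow, and its mechanism is unconfirmed, so her interpretation may yet hold. For now, she can say only that this GFP fusion accumulates.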